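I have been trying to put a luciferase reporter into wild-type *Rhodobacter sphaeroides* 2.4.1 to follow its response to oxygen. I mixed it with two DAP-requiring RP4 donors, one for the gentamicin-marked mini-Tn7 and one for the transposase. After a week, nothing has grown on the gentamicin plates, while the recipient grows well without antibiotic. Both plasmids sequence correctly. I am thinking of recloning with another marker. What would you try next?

Keep your construct for now. This host can yield nothing from a triparental Tn7 mating even when every component is sound.

Repeat it with a DAP-dependent pEVS104 helper strain included. Extra RP4 functions can recover integrants even though both donors have their own, and nobody yet knows why. With washed cells at OD600 3, start from 1 mL recipient, 200 µL transposase donor, 400 µL transposon donor and 400 µL helper. Spin at 4,000 × g and spot on drug-free DAP agar at 30°C, trying four-hour and overnight incubations. Plate everything, including the concentrated remainder, on Sistrom's gentamicin agar without DAP.

Meanwhile, establish a constitutive tnsABCD pBBR1 plasmid in 2.4.1, using a different marker. Transient transposase expression is probably limiting, and this recipient should give substantially more colonies. Grow it under plasmid selection and mate in the reporter. Afterwards, drop selection for a day and patch twenty colonies to find plasmid-free ones. Verify the junction and luminescence.

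Support for these fixes is thin, so run your original mixture alongside them.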